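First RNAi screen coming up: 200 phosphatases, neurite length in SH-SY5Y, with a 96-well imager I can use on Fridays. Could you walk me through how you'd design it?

I'd run a fixed-endpoint screen with one pool of four siRNAs per gene, in two independent weeks. Using the inner 60 wells, with ten for controls, that's four plates per run instead of 16 for separate siRNAs. Pools can rank genes about as reproducibly as averaging the four, probably because each sequence's off-target effects are diluted.

This may not hold in SH-SY5Y, so pilot a subset both ways, including known neurite regulators. Keep pools unless the averaged singles agree clearly better with another supplier's siRNAs.

- Spend two or three Fridays on pilots. Start around 3,000 to 5,000 cells per laminin-coated well, with 10 to 20 nM total siRNA and 0.1 to 0.3 µL RNAiMAX, aiming for over 70% knockdown and traceable neurites.
- Reverse transfect on Monday, add 10 µM retinoic acid in 1 to 3% serum on Tuesday, and fix on Friday in 4% formaldehyde. Plates keep in PBS at 4 °C for the following week's slot.
- Give each plate six scattered nontargeting wells, two death siRNA wells and two with 10 µM Y-27632 to promote outgrowth. Fill the outer wells with PBS.
- Stain for βIII-tubulin and nuclei, washing gently because neurites detach easily, and image six to nine fields at 10x.
- Measure neurite length per cell relative to each plate's negatives, flagging low cell counts, since toxicity shortens neurites.

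If the runs agree, rank genes by their average. Off-target effects repeat too, so spend further Fridays testing top candidates with three or four new siRNAs individually. Call hits where at least two siRNAs agree across runs, then confirm by qPCR and rescue. Before starting, freeze enough cells at one low passage for the whole screen, because SH-SY5Y cultures drift.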